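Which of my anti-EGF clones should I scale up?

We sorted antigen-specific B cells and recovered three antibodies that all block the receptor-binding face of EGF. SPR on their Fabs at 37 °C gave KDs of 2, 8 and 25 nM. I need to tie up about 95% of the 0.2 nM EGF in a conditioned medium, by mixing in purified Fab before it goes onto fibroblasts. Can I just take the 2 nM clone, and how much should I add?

Yes, take the 2 nM clone. The time to distrust a severalfold SPR difference is when the antibody will work as a B cell receptor, because the membrane form can rank differently and has to be measured on cells. Your clones came from B cells, but you measured soluble Fab and will be pipetting soluble Fab. Ordinary equilibrium reasoning applies.

First, look over the sensorgrams as you would for any purchase or scale-up. The concentrations should bracket the KD, replicates should agree, and a 1:1 model should fit without systematic residuals.

Second, calculate the dose. For a desired bound fraction f, total Fab = KD × f/(1 − f) + f × total EGF. With f = 0.95, that is 2 × 19 + 0.19, or about 38 nM. The other clones would need about 152 and 475 nM. A Fab has one binding site and a mass near 50 kDa, so 38 nM is roughly 1.9 µg/mL.

Third, allow some margin. Part of your preparation may be inactive, and the fibroblasts' own EGF receptors will compete for ligand. A series of 40, 120 and 400 nM is a sensible start.

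Fourth, mix the Fab into the medium and leave it for about an hour at 37 °C before adding it to the cells, so that binding can approach equilibrium.

Fifth, check neutralization with your usual readout, such as EGF receptor phosphorylation. Include untreated conditioned medium, an irrelevant Fab at the highest dose, and fresh medium without EGF. Also run fresh medium containing 0.2 nM purified EGF, with and without your Fab. If that signal disappears while the conditioned medium stays active, other ligands of the receptor may be present.

Finally, use the lowest dose that reaches the plateau of inhibition, and size your preparation from that.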